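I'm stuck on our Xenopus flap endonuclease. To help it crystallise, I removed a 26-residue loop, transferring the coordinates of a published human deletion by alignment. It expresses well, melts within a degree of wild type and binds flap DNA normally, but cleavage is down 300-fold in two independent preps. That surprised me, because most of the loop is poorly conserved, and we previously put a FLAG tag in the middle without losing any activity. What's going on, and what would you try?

My best bet is that the deletion took out a catalytic or substrate-positioning residue at one end of the loop. Most of it is poorly conserved, but the exceptions may matter. Published boundaries can include ordered hinge residues, and an alignment can easily slip a few positions in such a region. Your FLAG insertion kept every native residue, so it only showed that the middle tolerates extra sequence. Normal melting and binding fit well, since much of the DNA affinity comes from duplex contacts away from the active site.

The next possibility is that the shortened connection stops the neighbouring helices from positioning the substrate. This is especially plausible if your loop overlaps the helical arch, through which the 5' flap threads. Also check that the human deletion was actually shown to cleave at a normal rate, since a crystallisation construct need not be active.

Before cloning, map your endpoints onto a broad FEN1 alignment, and superpose an AlphaFold model of your wild type on a human structure with DNA bound. Look for lost or displaced conserved residues, particularly the equivalents of human Lys93 and Arg100 and any other arginine or lysine touching the DNA, and check that the cut ends can meet without strain.

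I would then make three constructs in parallel: one restoring three or four residues at each end, including any conserved ones; one removing only 8 to 12 residues around the FLAG site; and one replacing all 26 with a glycine and serine linker of equal length. Rescue by the linker means length was the problem, whereas rescue only by restored ends points to those residues. If one boundary residue stands out, also restore it alone to your deletion, and change it to alanine in the intact protein. An active add-back with an impaired point mutant pins the defect on that residue and lets you leave out the rest of the loop. Compare single-turnover rates with wild type, using saturating enzyme and a double-flap substrate, with early time points because wild type is fast.

Take the shortest active version into crystal trials. If none works, keep the loop, trim the disordered C-terminal tail if you haven't already, and crystallise with DNA and calcium, which blocks cleavage. Bound substrate may order the very region you were trying to remove.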